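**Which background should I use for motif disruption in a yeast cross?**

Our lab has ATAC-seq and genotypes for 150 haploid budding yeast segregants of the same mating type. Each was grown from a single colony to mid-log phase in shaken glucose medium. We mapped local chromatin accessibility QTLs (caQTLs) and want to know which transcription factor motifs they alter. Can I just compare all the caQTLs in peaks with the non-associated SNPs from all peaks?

A bulk ATAC-seq profile adds together the open chromatin of every cell in the sample. When the sample is an organ, the peak list combines regions from many cell types. A factor active in just one of them affects a small share of that list, and a pooled motif test can miss it. In that case, you would define each cell type's regions from single-cell ATAC data and confine both caQTLs and controls to one set at a time.

Each of your samples is a clonal, mid-log culture in a well-mixed medium. There are no distinct cell types to separate, so yes, use all peaks.

1. Take the caQTLs inside peaks as the foreground. Use SNPs in peaks that were tested and showed no association as the background. Matching on GC content is reasonable.
2. Score both alleles of every SNP against each motif. Calculate delta = score(more accessible allele) − score(less accessible allele). For controls, only the absolute difference is needed.
3. Label a motif altered when the absolute delta exceeds your cutoff. A value of 2 is a starting point, but it depends on the scoring scale, so repeat with values on either side.
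4. Build a two-by-two table for each motif, with caQTL and control as rows and altered and unaltered as columns, and apply Fisher's exact test.
5. Adjust the p-values across motifs. Look at the counts behind each hit, and merge redundant motifs so that you do not count one factor several times.
6. Add up delta over the caQTLs for each motif. A positive sum associates the motif with open chromatin, and a negative sum associates it with closed chromatin.

Neighboring SNPs are tightly linked in a cross, so the one that changes a motif need not be causal. Test your favorites with allele swaps or binding measurements.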